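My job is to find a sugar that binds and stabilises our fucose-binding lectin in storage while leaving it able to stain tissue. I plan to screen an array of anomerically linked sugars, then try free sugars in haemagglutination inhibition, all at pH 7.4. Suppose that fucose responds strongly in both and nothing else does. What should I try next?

Most people would suspect a dead preparation, but the fucose response would dispose of that.

What bothers me is whether my two screens are really two chances. If both can go wrong in the same way, the second adds confidence without adding much evidence. Fly geneticists meet this when two gene-disrupting methods both sicken flies although inherited mutants lacking the gene are healthy, possibly because unrelated side effects produce the same sickness.

What could fool both of mine? A pocket apart from the fucose sites that swallows the anomeric hydroxyl. Tethered sugar couldn't enter, and free sugar would enter without dislodging red cells. I would discard exactly the noncompeting binder I want.

A double negative can conceal binding as tight as fucose's, so calorimetry comes next. I'll titrate 50 µM lectin with 20–50 mM galactose, glucose and fucose separately, in matched buffer, subtracting dilution heats. For any new binder, I'll repeat with saturating fucose in both cell and syringe. Binding at an independent site should persist, and sugars that pass will go into storage trials.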